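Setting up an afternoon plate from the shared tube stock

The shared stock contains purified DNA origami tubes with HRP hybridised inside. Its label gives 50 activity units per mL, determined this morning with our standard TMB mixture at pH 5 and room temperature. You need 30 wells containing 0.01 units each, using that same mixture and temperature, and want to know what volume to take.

The usual approach is to dilute from the label, which can mislead when the label gives DNA molarity. Origami-held HRP can be severalfold weaker or stronger than free conjugate, and findings are mixed, so molar stocks need checking in your assay. This label already states activity under your conditions, so proceed normally.

1. Take 8 µL, because 0.4 units covers 30 wells with ten spare.
2. Dilute to 400 µL and dispense 10 µL per well. Apply no correction, since measured units already reflect occupancy and confinement.
3. Check the colour at reading time to catch dilution errors.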